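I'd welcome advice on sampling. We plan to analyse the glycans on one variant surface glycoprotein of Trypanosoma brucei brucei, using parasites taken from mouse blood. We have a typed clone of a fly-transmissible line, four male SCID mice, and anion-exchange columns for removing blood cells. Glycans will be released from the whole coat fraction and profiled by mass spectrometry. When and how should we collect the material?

Your measurement averages over a population, while your claim will concern the single type that founded it. That's safe only if the descendants stay alike. Organisms that change their coats at random go on doing so in a host without antibodies. The founder is never swept away, so there may be no obvious sign that it has company.

Trypanosomes switch spontaneously, and different coat proteins can carry different glycans. Once released, a sugar no longer reveals which protein it came from, so you could report your glycoprotein as more heterogeneous than it is.

I can't tell you how large the problem will be in your line. My suspicion comes from the bacterium Borrelia hermsii, where removing antibody selection fails to keep a clone at one serotype. There, on modest evidence, one expects most day-10 SCID cultures to be visibly mixed on routine typing. Switching-rate arithmetic predicts less, and the gap is unexplained. The advice is to harvest sooner, perhaps on day 3, though that figure derives from immunocompetent mice and may not transfer to either system.

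Find your own day with a pilot. Keep RNA from the inoculum, take small serial bleeds from the first detectable parasitaemia, and deep-sequence the expressed coat transcripts. That should show when other coats pass the level you can tolerate. Don't accept a best sequence match as proof of purity. Collect as early as the glycan analysis allows, skip further expansion, and check each mouse's parasites before combining any.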